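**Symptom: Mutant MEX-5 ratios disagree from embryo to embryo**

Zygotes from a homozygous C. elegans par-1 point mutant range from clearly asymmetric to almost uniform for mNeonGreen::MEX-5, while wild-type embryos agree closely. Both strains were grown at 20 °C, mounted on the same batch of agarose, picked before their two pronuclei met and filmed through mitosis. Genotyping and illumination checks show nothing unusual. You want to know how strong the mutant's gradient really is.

**Possible cause:** Some embryos were under the coverslip while still establishing polarity. Both pronuclei become visible before migration starts, so your selection lets these embryos in. Even gentle mounts compress them. Wild type usually withstands this, whereas a weakly polarizing mutant may not, which is why matched pads offer no protection.

**Remedy:** Have polarization take place inside the mother, and judge eligibility at the moment of mounting.

1. With the microscope and a 2% agarose pad ready, open adults in M9 and mount without pausing. Write down when the coverslip lands.
2. Inspect immediately in transmitted light, noting the elapsed time. Require that the maternal pronucleus is already moving toward the paternal one. Later zygotes also qualify, up to your measurement stage.
3. Pass over anything younger or uncertain. Do not wait for migration to start on the pad. If the slide has nothing suitable, cut more worms.
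4. Make these decisions for both strains without looking at fluorescence.
5. Take a midplane image at nuclear envelope breakdown, adding pronuclear meeting if available. Analyze each stage alone, because a shallow gradient can decay during mitosis.
6. Draw a broad stripe from pole to pole, average across its width and express position as a fraction of length. Report (A − B)/(P − B), where A and P are the means in fixed anterior and posterior windows and B comes from untagged embryos.

**Verification:** Graph the ratio by stage at mounting. Should the earliest eligible mutants remain displaced or more dispersed, set a later threshold for both strains and collect new embryos. PAR-1 depletion by RNAi supplies a flat reference, expected near one.

**Limits:** Support comes from a practical observation in a single par-1 mutant, with no reported magnitude, direction or mechanism. Confirm the diagnosis by deliberately mounting some embryos early and comparing their average and scatter with late mounts at breakdown.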